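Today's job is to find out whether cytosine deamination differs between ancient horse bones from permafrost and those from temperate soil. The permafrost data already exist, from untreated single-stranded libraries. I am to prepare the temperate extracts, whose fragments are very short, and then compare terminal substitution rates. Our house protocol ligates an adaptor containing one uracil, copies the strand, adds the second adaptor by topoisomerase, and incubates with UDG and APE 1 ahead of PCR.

Normally I would follow the house protocol, but its dimer digestion can wipe out 3′ C-to-T even after copying. My temperate bones would seem less deaminated than they are, with normal yield, mapping and 5′ damage hiding the cause. I will instead order the adaptor with an abasic dSpacer where the uracil sits and skip both enzymes. It holds back dimers less strongly at tiny inputs, which calls for a blank and serial dilutions. Since support comes from few extracts, I will first prepare one both ways and inspect each end's damage.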